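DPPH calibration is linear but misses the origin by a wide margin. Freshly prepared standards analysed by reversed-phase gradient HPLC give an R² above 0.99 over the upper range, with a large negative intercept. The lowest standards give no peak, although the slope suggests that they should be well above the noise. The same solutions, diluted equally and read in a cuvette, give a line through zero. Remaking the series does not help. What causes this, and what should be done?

Most likely, a roughly fixed amount of DPPH is being consumed inside the HPLC on each injection. That removes the lowest standards entirely and takes the same area from the higher ones, leaving a straight line with a negative intercept. The cuvette result clears the solutions, and the intercept on the concentration axis estimates the loss.

The first suspect is a water-rich start to the gradient, which can convert the radical to its reduced form, DPPH-H. Look for an earlier peak at 330 nm that lacks the 517 nm band, and see whether a higher initial organic content restores the low standards. Omit any acid, which also degrades DPPH. Next is reducing material on the column or guard, either retained antioxidants from earlier samples or mobile phase impurities that collect during the weak part of the gradient. Replace the guard, wash with about 20 column volumes of strong solvent, and make fresh eluents. For reactive metal surfaces, such as corroded frits, try a new or inert column. Also glance at the raw traces, in case an integration threshold is rejecting small peaks.

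If the cause is still unclear, replace the column with a union and restriction capillary, and inject the series in high organic eluent, subtracting a solvent blank. A line through zero implicates the column or gradient. If the offset remains, look at the vials, needle wash and injector. With the column back in, inject a low standard after short and long equilibrations. Greater loss after the longer wait points to eluent impurities. A low standard that appears only after several high ones suggests reactive sites that are being used up.

For routine measurement, I would move to a clean, dedicated C18 column run isocratically in about 80% methanol, with detection at 517 nm. Condition it with high standards until the areas stabilise, run a blank, and recheck a low standard throughout the batch.

If you need the gradient, inject DPPH alone at 0.5 to 3 mM under your exact conditions. Plot the area ratio of radical (517 nm) to DPPH-H (330 nm) against concentration and work where it has levelled off, checking that the detector isn't saturating. The threshold depends on the system, but 2.5 mM is a reasonable start, with antioxidants scaled up to match.

Do not force the line through zero. If the offset persists, work only within the verified linear range and convert areas to concentrations before calculating inhibition, because raw area ratios will overstate it. Below that range, use the cuvette.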